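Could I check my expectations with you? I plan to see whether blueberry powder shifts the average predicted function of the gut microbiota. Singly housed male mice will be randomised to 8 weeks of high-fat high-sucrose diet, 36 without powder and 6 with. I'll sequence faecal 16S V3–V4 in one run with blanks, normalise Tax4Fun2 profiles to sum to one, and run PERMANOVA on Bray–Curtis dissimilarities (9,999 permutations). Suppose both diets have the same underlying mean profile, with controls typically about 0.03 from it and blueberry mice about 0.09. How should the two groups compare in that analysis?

The main concern is that PERMANOVA shuffles labels as though mice were exchangeable between diets, which requires similar spread as well as equal means. Balanced designs tolerate unequal spread fairly well, but here the group that is six times smaller is also three times more dispersed.

A rough calculation, treating the distances as Euclidean, shows how much this matters. The variances are about 0.0009 for controls and 0.0081 for blueberry mice. The residual mean square is weighted towards the many tight controls, giving (35 × 0.0009 + 5 × 0.0081)/40 = 0.0018. The chance separation between centroids is instead dominated by the six scattered mice, giving an expected between-group mean square of (6 × 0.0009 + 36 × 0.0081)/42, or about 0.0071. Pseudo-F should therefore be around 4, with R² near 9%, despite identical true means. Most permutations mix the scattered mice among the controls and give values around 1, so additional permutations cannot correct the problem.

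The groups are therefore quite likely to appear significantly different. The false-positive rate for a shift in mean would be roughly a third if one axis dominates the variation, and well over half if several contribute. An ordination should show a tight control cluster within a wider blueberry scatter, and a significant result would not establish a change in average predicted function. The best remedy is to allocate 21 mice to each diet. If 36 and 6 are fixed, use a test allowing unequal dispersion, such as a distance-based Welch test, interpreted cautiously with only six mice, and report PERMDISP alongside it.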